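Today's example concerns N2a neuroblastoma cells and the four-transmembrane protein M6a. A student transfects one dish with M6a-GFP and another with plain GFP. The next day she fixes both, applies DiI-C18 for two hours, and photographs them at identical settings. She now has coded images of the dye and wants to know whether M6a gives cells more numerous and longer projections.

An image like hers arises in two stages: a projection survives the fixative, and then dye spreads along it. She will stop tracing wherever the signal stops. M6a tubules can be just 100–200 nm wide, and DiI can fill them poorly. Because they occur mainly in the M6a dish, that dish loses the most counts and length. Coding the images cannot prevent this.

She should follow the GFP on M6a itself. Her control then needs GFP on a surface membrane protein that makes no tubules, because soluble GFP barely reveals structures holding so little cytoplasm. Another route is to use red fusions with NBD-C6-sphingomyelin, which fills tubules more completely. Our knowledge of these dyes is qualitative and rests on one protein, so she should trace stain and tag independently and reject a stain whose shortfall exceeds her repeat-tracing error.

Now remember the first stage. Fixation can shorten protrusions or remove about half, although the loss for M6a is unknown. She must compare tag-based counts and lengths in both dishes before and after fixing. If either decreases, she measures living cells.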